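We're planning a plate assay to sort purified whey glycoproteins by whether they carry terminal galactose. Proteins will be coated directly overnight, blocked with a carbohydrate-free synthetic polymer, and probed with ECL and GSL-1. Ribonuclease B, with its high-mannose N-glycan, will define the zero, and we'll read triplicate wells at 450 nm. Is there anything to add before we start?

Best answer: People usually warn about glycoproteins in the blocker, but yours is synthetic. I'd think harder about defining zero with a single material that was picked from its description. If it shares the response of your samples, the comparison cancels what they have in common. Malaria parasites engineered for drug-controlled depletion of a transport protein illustrate this. The undepleted control can already be impaired, possibly from incomplete expression, making the protein seem dispensable.

Here, any lectin bound by ribonuclease B would vanish into your zero, and modestly galactosylated whey proteins would land in the negative pile.

There is a specific reason to wonder. A yeast-expressed protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL on arrays, giving more ECL and GSL-1 signal than a galactosylated form. Mannose cross-reactivity is plausible but unproven, and labs get mixed results. Your ribonuclease may be fine, so test a dilution series against blocker-only wells.

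Also give each whey protein its own negative. Digest with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, and remove the enzymes before coating. Include mock digests, and verify sugar removal and equal coating. Put each cutoff three standard deviations above the digested mean, and assign galactose only when a signal clears it and is sensitive to galactosidase.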